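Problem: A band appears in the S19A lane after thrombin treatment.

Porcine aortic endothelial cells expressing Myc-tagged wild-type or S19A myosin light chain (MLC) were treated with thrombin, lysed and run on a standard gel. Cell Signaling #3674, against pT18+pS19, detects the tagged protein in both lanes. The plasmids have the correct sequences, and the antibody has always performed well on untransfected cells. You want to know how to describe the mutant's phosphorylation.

The telling detail is that S19A still has T18, which Rho-kinase and several other kinases can phosphorylate without S19. On immunoblots, #3674 detects this singly phosphorylated mutant. The normal pattern is thus positive for wild type and S19A, and negative for T18A and T18A/S19A. A standard gel leaves all phosphorylated forms together, so it cannot expose the difference.

Good performance on untransfected cells is no safeguard. In native lysates the antibody sees only di-phosphorylated MLC, probably because it depends mainly on pT18 while native mono-phosphorylated MLC mostly carries pS19. Specificity has to be checked for each mutant in each application.

Remedy:

1. Add T18A and T18A/S19A to the panel. Harvest all four untreated and after about three minutes of thrombin. Blot for total MLC, pS19 and pT18+pS19. The pS19 antibody should recognize only wild type and T18A.
2. Include empty vector to locate endogenous MLC. Avoid normalizing to that protein, since overexpression can suppress it.
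3. Perform the decisive separation on 10% gels with 30 μM Phos-tag and 60 μM MnCl2. Before transfer, soak them for 30 minutes in transfer buffer containing 2 mM EDTA, then for 15 minutes without EDTA. Reading upward, the bands hold zero, one and two phosphates.
4. Probe replicate membranes with each antibody. The S19A signal should match the middle band of Myc-tagged wild type, and the double mutant should lack phospho-specific signal. If so, report S19A as mono-phosphorylated at T18.
5. On the total-MLC membrane, divide each band's density by the three-band sum to obtain its fraction.
6. Test cell staining independently. The antibody barely stains S19A cells, so a negative image does not overturn the blot.

This guidance rests on one antibody in one cell type and does not predict relative band strength. Repeat the checks after changing antibody or stimulus.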